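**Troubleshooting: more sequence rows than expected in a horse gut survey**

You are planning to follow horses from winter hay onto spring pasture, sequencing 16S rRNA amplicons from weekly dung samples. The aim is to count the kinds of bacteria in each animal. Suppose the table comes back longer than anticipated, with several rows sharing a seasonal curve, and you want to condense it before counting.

Search whole genomes before combining any rows. Take pairs that correlate within a horse in both counts and proportions, and classify them with a curated reference. BLAST both sequences against genomes of those taxa and their nearest relatives, saving the best full-length matches per genome.

Curves alone mislead on the human tongue, where some variants from different families keep almost perfect pace. That has yet to be established for the horse gut, but the same behavior would make a condensed table undercount bacteria.

Retain both rows when they fit different taxa and cross-match far below the roughly 99% typical of copies in one genome. Under about 90% clearly qualifies.

When a genome contains both, plot their read ratio across the season. Combine them provisionally if it stays near the copy ratio. Retain both if it shifts beyond counting and technical noise or either becomes abundant alone.

When the sequences are close but no available genome holds both, or sequenced relatives are missing, flag the pair as unresolved and present the lower and upper counts.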